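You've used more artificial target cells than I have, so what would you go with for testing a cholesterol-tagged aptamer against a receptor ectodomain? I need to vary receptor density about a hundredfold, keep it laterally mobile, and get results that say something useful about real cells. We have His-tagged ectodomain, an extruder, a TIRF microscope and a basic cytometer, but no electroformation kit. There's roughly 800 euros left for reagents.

I'd use bilayers on 5 µm silica beads, which are mobile, suit your cytometer and should fit your budget. Coat them with extruded POPC containing 30% cholesterol and 2% nickel-NTA lipid, block with BSA, and titrate ectodomain for roughly 10 to 1,000 molecules per µm². Calibrate with labelled protein and fluorescence standards, bracketing your cells' density.

The cholesterol tag will bind bare membrane, so include receptor-free beads, untagged aptamer and a tagged scramble. Keep magnesium in and EDTA out, and check receptor retention, since His6 detaches faster than His10.

Planar bilayers from the same liposomes are better for TIRF kinetics and checking mobility by photobleaching. Neither format has a glycocalyx, so confirm key results on positive and negative cells, including in serum, which sequesters cholesterol conjugates. If receptor-free beads bind much more than negative cells, try about 3 mol% DSPE-PEG2000 as a substitute coat. It may not stop a cholesterol tag, so check that background falls and receptor binding survives.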